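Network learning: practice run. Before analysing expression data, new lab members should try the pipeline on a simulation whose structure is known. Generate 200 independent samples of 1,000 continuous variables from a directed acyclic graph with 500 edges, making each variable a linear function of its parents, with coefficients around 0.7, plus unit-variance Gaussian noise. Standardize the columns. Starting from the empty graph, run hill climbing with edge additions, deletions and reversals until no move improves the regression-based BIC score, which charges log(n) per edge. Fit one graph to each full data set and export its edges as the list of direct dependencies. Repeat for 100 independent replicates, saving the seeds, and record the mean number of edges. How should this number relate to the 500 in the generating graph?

The thing to compare is the price of an edge with the gain available by chance. BIC charges log(200), about 5.3. A true edge with coefficient 0.7 typically gains roughly 200 × log(1.49), or 80, so most real connections will be found easily. An irrelevant edge gains approximately a chi-squared value with one degree of freedom, which exceeds 5.3 about 2% of the time. You have nearly 500,000 pairs, so roughly 10,000 unrelated pairs clear the bar at the outset. BIC's consistency as samples grow does not protect you with five times more variables than samples.

Could deletions and acyclicity remove that excess? Not nearly enough. Chance correlations really improve the score on that data set, so deletion usually keeps them, and an edge blocked in one direction can often enter in the other. Each added parent also changes the residuals, offering fresh chance matches. As parents use up the 200 degrees of freedom, spurious gains grow while the penalty stays fixed, so some nodes may approach perfect fits.

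Expect far more than 500 edges: roughly ten thousand, possibly several tens of thousands, with around 95% or more false. Averaging 100 replicates will only measure that excess precisely, and the exported lists should not be called direct dependencies. For a useful exercise, score them against the known graph, then repeat with an extended BIC charging about log(n) + 2 log(p), roughly 19 per edge, or aggregate bootstrap fits and keep stable edges. The stronger penalty should bring the count close to 500.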